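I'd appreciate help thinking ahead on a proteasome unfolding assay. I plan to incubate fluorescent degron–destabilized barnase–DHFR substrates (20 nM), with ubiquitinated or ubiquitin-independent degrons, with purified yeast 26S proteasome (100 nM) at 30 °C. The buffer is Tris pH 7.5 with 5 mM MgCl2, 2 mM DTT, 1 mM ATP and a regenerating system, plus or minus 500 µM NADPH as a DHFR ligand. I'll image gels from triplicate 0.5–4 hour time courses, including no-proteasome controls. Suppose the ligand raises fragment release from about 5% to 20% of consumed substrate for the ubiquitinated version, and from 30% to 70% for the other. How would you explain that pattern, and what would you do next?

Once the proteasome has digested barnase and reached DHFR, it either unfolds that domain or releases it as a fragment. Your percentages are therefore best converted into ratios of unfolding to release. For the ubiquitinated substrate, NADPH lowers that ratio from 19 to 4. For the ubiquitin-independent substrate, it falls from about 2.3 to 0.43. Both changes are roughly fivefold, despite the different-looking percentages.

NADPH could affect the proteasome directly or decay during the incubation. However, it is in enormous excess over DHFR and should remain near saturation even after substantial loss. A general slowing of substrate engagement would also be largely removed by normalising to consumed substrate, so stabilisation of DHFR is the simpler explanation.

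Deubiquitination could distort the denominator if you counted lost conjugates as degraded protein. Quantifying the whole ladder plus unmodified full-length substrate handles that, and such an error would be unlikely to produce matching fivefold effects.

I would conclude that NADPH makes DHFR harder to unfold by a similar amount in both substrates, roughly 1 kcal/mol in the barrier if release is unchanged. Separately, the ubiquitinated substrate has an eight- to ninefold advantage in unfolding over release, with or without ligand. That fits ubiquitin-dependent enhancement of processivity, although the degrons themselves also differ.

Next, titrate NADPH and test a substrate lacking DHFR to confirm that the ligand acts through that domain. Then follow formation and loss of the bound DHFR intermediate at earlier times, over minutes, to determine whether ubiquitination speeds unfolding or slows release.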